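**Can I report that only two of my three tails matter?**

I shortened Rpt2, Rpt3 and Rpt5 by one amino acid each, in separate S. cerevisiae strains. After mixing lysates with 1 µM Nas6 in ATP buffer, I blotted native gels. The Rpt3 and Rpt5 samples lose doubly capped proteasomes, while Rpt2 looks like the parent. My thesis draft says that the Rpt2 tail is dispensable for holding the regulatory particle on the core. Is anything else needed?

This pattern arises because the same small truncation does not disable every tail equally. Each docks through a three-residue HbYX motif. Losing one residue leaves Rpt3 and Rpt5 mutants vulnerable to Nas6, whereas Rpt2 responds once the entire motif is gone. Its remaining tyrosine might still touch the core pocket, although that explanation is untested.

So hold that sentence and make rpt2-Δ3. The cells will grow, and you will have sufficient 26S for your blots.

Lyse the new strain, your present Rpt2 mutant and the parent in buffer containing 1 mM ATP and 5 mM magnesium chloride. Keep Rpt5 as a positive control. Treat with 0, 0.1 and 1 µM Nas6, then probe for both particles. Against each untreated lane, look for doubly capped species falling as free regulatory particle rises.

Rpt2 should respond less than the other tails. If the change is faint, raise Nas6 toward 10 µM, which wild type tolerates. The evidence for the allele difference is mainly qualitative, and this side-by-side gel lets you check it yourself.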